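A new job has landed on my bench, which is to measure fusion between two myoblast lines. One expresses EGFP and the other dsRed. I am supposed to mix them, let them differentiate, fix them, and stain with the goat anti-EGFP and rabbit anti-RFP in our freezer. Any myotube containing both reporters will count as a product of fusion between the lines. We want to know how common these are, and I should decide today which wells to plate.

A quick count could credit fusion between the lines to myotubes that contain nothing but EGFP. One combination of goat anti-EGFP and rabbit anti-RFP makes EGFP-only cells double-positive in mouse cortical cultures. My own bet is that the anti-RFP sticks to EGFP. I cannot say from that whether our vials will misbehave in muscle cells, but it would inflate the very number I am after. Seeing tidy red-only myotubes would not reassure me, since dsRed cells stay red-only even with the faulty combination.

So I need each line differentiated alone, stained with all the primaries and secondaries, and imaged exactly like the mixed wells. The EGFP well is the crucial one. If it shows red, I will switch combinations and test the whole new set before restaining and counting. Simply assigning every green myotube to the EGFP line would erase the real fusions.

I will plate both unmixed lines today, with spares, and score fusion only when the EGFP line shows no red and the dsRed line is cleanly detected.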